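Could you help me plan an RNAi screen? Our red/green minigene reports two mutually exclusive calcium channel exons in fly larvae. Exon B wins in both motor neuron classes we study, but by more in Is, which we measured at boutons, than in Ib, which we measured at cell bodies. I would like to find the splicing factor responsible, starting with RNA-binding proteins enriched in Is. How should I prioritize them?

Your pattern can arise with identical splicing in both classes, because soluble reporters can favor the dominant exon more in boutons than in somata. Evidence comes from one gene, so check before choosing candidates.

Image both classes at both sites, adding a construct with reversed colors. For each class and site, take the geometric mean of the constructs' B/A intensity ratios to cancel detection bias. A bouton-to-soma shift that keeps its direction in both constructs follows the exon, while one that flips follows color. Screen only if Is and Ib still differ within a compartment.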